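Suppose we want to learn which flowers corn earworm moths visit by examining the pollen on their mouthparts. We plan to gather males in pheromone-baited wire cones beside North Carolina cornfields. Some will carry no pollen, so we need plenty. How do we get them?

You might leave everything to the lure, but these night fliers also look where they're going. Dress the cone and its collector in white cheesecloth and you'll catch more than with bare metal. You may get roughly 1.4, 1.8 or five times as many. Why it differs remains an open question, so don't bank on five. Yellow cloth can serve equally well. Run white, yellow and bare traps 20 m apart in two blocks for six nights, rotating nightly and exchanging lures. Keep a covering only if its nightly share consistently exceeds bare wire's.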